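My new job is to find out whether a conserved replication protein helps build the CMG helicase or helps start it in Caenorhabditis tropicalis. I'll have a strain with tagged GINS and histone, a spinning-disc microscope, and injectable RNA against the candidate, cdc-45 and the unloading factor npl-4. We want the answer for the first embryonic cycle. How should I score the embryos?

I could block unloading and see what is left at mitosis, but that puts most of a cell cycle between the event and my first look. Anything temporary could be over by then. Lung researchers face this with an inhaled macrophage dye: dendritic cells carry it briefly during allergen exposure, possibly after eating labelled cells, yet look clean at the beginning and end.

My fleeting positive would be GINS in an unstarted helicase. C. elegans embryos short of the activator SLD-2 recruit GINS but have little at mitosis, even under npl-4 RNAi. Instability of inactive CMG is a possible explanation. I can only suspect this in my species, but I'd risk mistaking a starter for a builder.

I won't accept mitotic loss as proof of failed assembly. I'll first use a brief EdU pulse to see whether replication begins on condensed chromosomes here too. If it does, I'll leave npl-4 alone and follow the female pronucleus from the end of meiosis II in untreated, candidate-depleted and cdc-45-depleted embryos. Either fault should prolong condensation. GINS lingering on those chromosomes would point to activation, pending a check for CDC-45. GINS missing from them would point to assembly, once I've confirmed normal licensing and nuclear GINS.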